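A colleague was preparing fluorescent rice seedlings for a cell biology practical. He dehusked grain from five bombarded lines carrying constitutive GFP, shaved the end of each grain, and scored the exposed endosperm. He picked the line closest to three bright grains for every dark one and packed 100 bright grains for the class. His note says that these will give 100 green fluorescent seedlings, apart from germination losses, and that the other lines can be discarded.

The note makes a claim about seedlings, but none has been examined. An embryo can carry the same insert as its glowing endosperm and remain dark, even with a constitutive promoter. The tidy ratio describes only the endosperm. In bombarded wheat the shortfall averages about a tenth and is total in some events. The rate in mature rice may differ and needs measuring.

He should keep all five lines, since packing spare grains would not help if his favourite were silent in seedlings. From each line, he should halve about 40 grains, bright and dark, and germinate the embryo halves in labelled wells. He should then divide the number positive in both tissues by the number of germinated grains with positive endosperm. Multiplying by 100 predicts the yield of his packet before germination losses. Even perfect agreement in 30 bright grains leaves a 95% upper failure limit of about 3/30, or 10%.

The class should receive a line with high agreement, and the seedlings should be checked for fluorescence beforehand.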